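Dear Tomas,

Anyone glancing at a live/dead stain would conclude that lung slices keep equally well for a month in cold solution with or without iron chelators. On rewarming, though, the chelator-treated slices recover much less metabolism, possibly because they have been deprived of iron that they need.

A correct band on a blot is similarly persuasive, yet zinc-finger proteins that show one often yield no recognisable sequence preference in a DNA-binding selection. Nobody knows why. In each case, material passes an easy test and fails a harder one.

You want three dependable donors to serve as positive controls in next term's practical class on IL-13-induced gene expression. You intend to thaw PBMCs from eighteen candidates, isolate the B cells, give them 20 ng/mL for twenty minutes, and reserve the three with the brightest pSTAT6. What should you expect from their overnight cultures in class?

You would be auditioning donors on the easy test. Phosphorylation, like an intact membrane or a band, can be present in material that won't perform. Some of your three may respond well, but any could leave the class with a flat positive control while better donors sit unused.

Here, unlike in those examples, the cause is established. People express different amounts of a short-tailed IL-13Rα1 that permits STAT6 phosphorylation while damping subsequent gene induction. Since it comes with the donor, the thing to change is how you select.

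Give each candidate's B cells 24 hours with and without IL-13, then stain for viability, CD19 and CD23. Subtract the untreated percentage of CD23-positive live B cells from the treated one. Record pSTAT6 in a separate aliquot for interpretation, but reserve the three donors with the largest CD23 gains, confirmed from a second vial.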